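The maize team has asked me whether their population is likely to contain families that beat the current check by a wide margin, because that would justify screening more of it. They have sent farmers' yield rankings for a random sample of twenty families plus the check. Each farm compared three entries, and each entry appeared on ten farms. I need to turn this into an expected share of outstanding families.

First I'll test whether this design can recover a large genetic standard deviation, by simulating yields, including spreads above my estimate, ranking them and refitting. The share of outstanding families depends heavily on that number. Scoring rankings and then weighting by inverse variance tends to shrink it, because consistent winners and losers get enormous variances and negligible weight. Limited simulations suggest 30 farms per entry generally suffice until genetic standard deviation reaches twice the residual; thereafter, over 100 may be necessary. If ten proves inadequate, I'll request more farms before anyone writes off this population.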